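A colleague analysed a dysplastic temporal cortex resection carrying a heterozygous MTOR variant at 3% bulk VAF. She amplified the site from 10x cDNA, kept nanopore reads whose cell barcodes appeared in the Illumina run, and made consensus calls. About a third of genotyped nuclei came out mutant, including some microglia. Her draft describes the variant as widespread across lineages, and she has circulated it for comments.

A 3% VAF predicts roughly 3–6% mutant calls, so a third suggests artifacts, which barcode matching and consensus can let through. She should add a strict call set, requiring each barcode and UMI pair to appear in the Illumina data for MTOR, and recheck that fraction. Only strict calls should determine which cell types are carriers. Her existing permissive calls belong only in expression comparisons within those types, with directions checked against strict results. Labs disagree about microglial involvement, so if mutant microglia persist, she should examine DNA before removing them.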